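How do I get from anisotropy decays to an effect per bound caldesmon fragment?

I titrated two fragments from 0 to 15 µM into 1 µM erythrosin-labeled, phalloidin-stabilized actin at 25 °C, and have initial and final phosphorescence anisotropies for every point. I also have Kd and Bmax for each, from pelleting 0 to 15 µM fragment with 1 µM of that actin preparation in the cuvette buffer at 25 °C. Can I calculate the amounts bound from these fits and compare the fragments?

Yes, use your fits. Trouble can arise when binding is fitted at one actin concentration and used at another, because the apparent constants may transfer for one construct and fail for its relative. You pelleted both fragments at the cuvette's 1 µM, under the same conditions and over the same range. Nothing is being extrapolated, and you need no further binding runs.

1. Calculate v, the fragments bound per actin protomer. With total actin A, total fragment L and site concentration S = Bmax × A, use v = [(S + L + Kd) − √((S + L + Kd)² − 4SL)]/(2A). This accounts for the free fragment used up by binding. Added concentration alone would mix up affinity with the effect of a bound molecule.

2. Turn each initial anisotropy r0 and final anisotropy r∞ into an angular amplitude, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

3. Plot θ against v for each fragment and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Here θ0 belongs to bare actin, θsat is the limiting amplitude, and n estimates how many protomers one fragment affects.

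4. Fit a straight line too. Call the effect cooperative only if the curve does clearly better, and regard n as approximate even then.

5. Give the maximal restriction, θ0 − θsat, and n as separate results. Their product is the effect per molecule at low occupancy, so fragments with the same plateau can still differ considerably.

6. Test for bundling, which can also restrict motion. Measure turbidity and FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control. Use both readouts, because loose bundles can escape FRET.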